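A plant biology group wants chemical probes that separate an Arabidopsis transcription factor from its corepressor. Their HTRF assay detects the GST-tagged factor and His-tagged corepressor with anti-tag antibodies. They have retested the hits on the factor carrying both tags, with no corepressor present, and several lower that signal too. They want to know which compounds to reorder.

The retest signal depends on the detection reagents and on the protein holding the tags. Because GST dimerises, energy may pass between neighbouring factor molecules, so a true ligand could lower the signal by changing their association. That mechanism is unproven, but the drop cannot establish an artefact. Separating the causes requires removing the factor. Therefore, keep these hits and titrate them against His-tagged GST, matching protein concentration, antibodies and buffer. Reject those that inhibit it at doses comparable to the primary assay. If it stays flat, measure binding to the GST-free factor by thermophoresis or SPR.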